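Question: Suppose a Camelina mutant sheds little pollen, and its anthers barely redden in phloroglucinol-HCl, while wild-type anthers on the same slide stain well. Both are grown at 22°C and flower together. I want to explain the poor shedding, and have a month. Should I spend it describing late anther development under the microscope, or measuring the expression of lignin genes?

Best answer: Stale reagent is the usual worry, but your wild type rules that out.

I'm more concerned that one selective test is speaking for a chemically varied material. Any variant lacking the recognised feature gets counted as missing. The standard DNA markers for livestock-associated Staphylococcus aureus CC398, for example, recognise the lineage common in Europe and North America, so a separate Chinese animal lineage goes uncounted.

Phloroglucinol mainly detects lignin's coniferaldehyde residues. You could therefore overestimate lignin loss and spend your month explaining an opening defect that doesn't exist.

Choose the microscope. Arabidopsis anthers can be almost unstained, probably through altered lignin composition, yet retain lignin autofluorescence and open normally, shedding little because their pollen aborts. That evidence is thin, and in Camelina it is only a suspicion. To settle it, section anthers before and at flower opening from at least three plants per genotype, Alexander-stain intact anthers, and compare wall autofluorescence at identical settings. Blame dehiscence only if anthers stay shut or open late with pollen inside. Timely opening with collapsed grains points to abortion.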